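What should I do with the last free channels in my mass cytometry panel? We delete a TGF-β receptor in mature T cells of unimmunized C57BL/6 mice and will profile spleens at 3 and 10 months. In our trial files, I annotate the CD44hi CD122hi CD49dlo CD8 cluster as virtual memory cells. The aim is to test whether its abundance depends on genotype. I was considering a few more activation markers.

Give one channel to Ly49C/F/I/H (clone 14B11) and another to Helios. A cluster defined by your current markers has the same weakness as a manual gate: it merges Ly49− virtual memory cells with a sizable set of Ly49+ CD8 Tregs.

That matters especially for your mutation. TGF-β sustains the Tregs but restrains virtual memory cells, so losing its receptor can push them in opposite directions while the cluster barely moves. No fixed correction will work, because Tregs also crest around your later time point and, unlike virtual memory cells, seem not to require T-bet. The mixture depends on both age and genotype.

Within the cluster, draw a Ly49 threshold, taking naive CD8 cells as background and NK cells as the positive control. For every animal, export the two subsets as percentages of CD8 cells, convert them to cells per spleen, and test each separately.

Not every group finds this division, so try the panel on both genotypes first. Helios should fall mainly on the Ly49+ side, although that side will not be pure Tregs.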